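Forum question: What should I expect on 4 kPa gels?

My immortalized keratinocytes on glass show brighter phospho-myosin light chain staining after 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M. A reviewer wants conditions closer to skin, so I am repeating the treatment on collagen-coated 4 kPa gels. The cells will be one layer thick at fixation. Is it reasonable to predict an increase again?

Best answer: Yes, predict an increase. The direction becomes a concern when you move to stratified epidermis, where this cocktail can lower myosin light chain phosphorylation within a day. Your cells will still be a single layer attached to matrix, and keratinocyte monolayers keep the increase across roughly 0.5–50 kPa, which includes your gels.

Go ahead with the usual comparison. Fix treated and untreated gels together at 24 hours, image them with identical settings and subtract background. Then divide treated mean intensity by control mean intensity for each independent experiment.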